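A hasty reader sees a rescued fruit fly survive and calls it normal. Yet where one transcript encodes two proteins, a mutation assigned to one can deplete both, possibly by affecting the RNA's stability or translation. Restoring only the named gene then leaves the animal alive but impaired.

An alteration need not respect the name we give it, and damage to a neighbour is easily charged to the named part.

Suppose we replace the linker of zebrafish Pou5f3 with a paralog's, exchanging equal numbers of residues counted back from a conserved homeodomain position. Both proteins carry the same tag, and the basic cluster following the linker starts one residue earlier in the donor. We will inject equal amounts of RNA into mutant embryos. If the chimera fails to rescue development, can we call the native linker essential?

This replacement may also reach beyond its name. The linker corresponds to the named fly gene, and the adjoining DNA-binding cluster to its overlooked partner. Counting backwards treats the donor cluster's first residue as linker, so the chimera acquires an extra charge as well. Failure could then make a merely helpful linker seem essential. In mouse Oct4, one such arginine apparently turns partial activity into none, although in fish this is only a suspicion.

The fly needs something restored, whereas this construct needs something left out. Mark the whole run of arginines and lysines in each parent, and align the runs at both ends, with a gap inside the shorter. End the donor segment before its run and resume at the start of the recipient's, even though the protein becomes shorter. Test both designs beside wild type at matched protein levels, and assign to the linker only the defect that they share.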